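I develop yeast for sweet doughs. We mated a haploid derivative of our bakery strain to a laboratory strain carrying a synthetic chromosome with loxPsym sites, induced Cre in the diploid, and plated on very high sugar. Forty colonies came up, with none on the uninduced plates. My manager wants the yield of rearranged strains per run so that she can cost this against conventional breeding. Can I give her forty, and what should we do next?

Forty is the most it could be. Your control ties growth to the induction treatment, but an induced culture also contains cells that never recombined, and they gain ground while recombination kills or slows their neighbors. In haploids, such colonies can be the majority. The evidence is slim and may not transfer to a diploid, so the costing needs your own measurement.

Begin with the colonies you have. Pick a random set and run PCR across loxPsym sites, since inversions leave simple presence tests unchanged. Make the assays specific to the synthetic copy so that the native homolog cannot mask a loss. Sequence some isolates that look normal, checking split reads and coverage. If p is the fraction positive by PCR and q is the fraction of sequenced negatives that prove rearranged, your yield is about 40 × [p + (1 − p)q]. Send her the underlying counts and the uncertainty as well.

For future runs, make survival depend on Cre activity too.

First, build a cassette with URA3 and LEU2 facing each other, both without start codons, between opposed wild-type loxP sites, following a single promoter and start codon. Cre flips it from Ura+ to Leu+, and its sites cannot recombine with loxPsym. Your diploid must lack other working copies of both genes.

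Second, sample an induction at intervals for Leu+ frequency and viability. Choose a duration giving substantial switching with enough living cells.

Third, spread cells on leucine-free plates with just enough sugar to stop the parental diploid. Expect a small harvest, and repeat the genotyping, because the cassette only records that Cre acted.

Finally, budget for proving causation. Sporulate promising isolates, backcross tolerant segregants to wild type, and track synthetic PCR tags with tolerance. Compare junctions among independent isolates, check neighboring gene expression, and recreate the best change in the starting diploid.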